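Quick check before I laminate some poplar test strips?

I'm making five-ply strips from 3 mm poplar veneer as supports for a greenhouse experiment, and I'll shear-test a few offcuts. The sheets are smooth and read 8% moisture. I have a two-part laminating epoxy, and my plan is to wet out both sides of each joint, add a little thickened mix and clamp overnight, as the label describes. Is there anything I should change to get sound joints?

**Best answer:** Your plan is fine. Leaving one face of each joint bare matters when veneers are hot-pressed with nothing but citric acid, where the wood itself becomes the adhesive and two equally coated faces can separate. You're using epoxy, which forms its own glue line, and wetting both faces helps prevent a starved joint. Mix at the stated ratio, coat both surfaces, add the thickened mix and close up within the working time. Clamp just enough to get slight, even squeeze-out, then allow a full cure before testing your offcuts.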